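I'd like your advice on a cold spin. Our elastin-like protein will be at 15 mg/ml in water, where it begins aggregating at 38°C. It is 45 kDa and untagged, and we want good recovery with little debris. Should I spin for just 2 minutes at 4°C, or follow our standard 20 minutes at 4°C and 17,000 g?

Time matters when a clearing spin can also remove the product, as happens when that product has begun to clump. Hydrophobic elastin-like proteins with an onset near 4°C remain mostly in the supernatant, but losses roughly double between 2 and 30 minutes, probably as more aggregates sediment. For them, a briefer spin comes before urea, which at 4 M can make the transition inaccessible.

That requires aggregation at or near the spin temperature. Yours starts 34 degrees higher, so the protein will be dissolved, and individual molecules of that size barely move in such a run. Cutting the time would save almost nothing. Use your standard 20 minutes, which will also pack the debris better.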